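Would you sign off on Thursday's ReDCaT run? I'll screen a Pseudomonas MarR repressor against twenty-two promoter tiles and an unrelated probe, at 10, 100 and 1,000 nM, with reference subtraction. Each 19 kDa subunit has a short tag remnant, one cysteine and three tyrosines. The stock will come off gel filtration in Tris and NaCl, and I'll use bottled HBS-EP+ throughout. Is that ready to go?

One thing in your description needs attention: the subunits have a chemical handle for joining up, and nothing keeps it from reacting before you measure bound mass. Once proteins are strung together, incidental binding can register heavily enough to bury the interaction of interest.

The handle is your cysteine, and neither buffer contains reductant. Reference subtraction won't remove extra protein that is held on the DNA. You could end up with twenty-two positives and no map. The unrelated probe would flag trouble without explaining it.

It won't necessarily happen, but a single cysteine is enough for some oxidized MarR protein to give strong signals across the whole tiling, probably as dimers chained by disulfides. Specific binding then appears only with reductant.

Purify with 1 mM TCEP, or pre-reduce the stock if it is already made. Don't count on carryover: add fresh 1 mM DTT to the HBS-EP+ on Thursday, for both running and dilution. If responses are still uniform, look for larger species that reductant removes on a nonreducing gel before adjusting concentration, salt or competitor.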